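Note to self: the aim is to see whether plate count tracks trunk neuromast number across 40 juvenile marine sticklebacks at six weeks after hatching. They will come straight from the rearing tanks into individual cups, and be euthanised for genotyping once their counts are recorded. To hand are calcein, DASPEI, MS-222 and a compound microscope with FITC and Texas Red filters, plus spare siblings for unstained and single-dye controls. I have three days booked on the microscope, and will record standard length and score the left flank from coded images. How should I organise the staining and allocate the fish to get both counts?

Both counts need to come from each fish, since splitting the forty between dyes would leave you no pairs to correlate. The tempting shortcut is a single combined bath, so consider what each ingredient would do to the other measurement.

Calcein marks plates because it binds calcium, and it can also lower free calcium and acidify the bath. DASPEI labelling depends on living, functioning hair cells, whose tip links need calcium. Seawater would cushion the chelation considerably, but a concentrated calcein bath in low-calcium water could weaken neuromast labelling. MS-222 also acidifies water unless buffered, and an overdose followed by a delay would compromise a stain that depends on mitochondrial potential. Neuromasts therefore need imaging under light, buffered anaesthesia.

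Then there is the light the dyes give off. Both appear through FITC, and trunk neuromasts sit on or beside the plates. Bright bone could hide faint neuromasts, especially in the most heavily plated fish, putting an error directly into your correlation. Texas Red should exclude most calcein, but it excites DASPEI poorly, so I wouldn't depend on it for the faintest organs. The interference is much milder in reverse, because leftover DASPEI dots are unlikely to hide or resemble whole plates.

That favours doing the neuromasts first. Nets can scrape superficial neuromasts, but moving fish in water avoids that, and individual cups preserve identity between stains. Two imaging rounds are manageable at thirteen or fourteen fish a day. Plates may still be forming at six weeks, so your recorded standard length belongs in the analysis, as growth alone could raise both counts.

Use all forty for both measurements, in three staggered daily batches. Stain each with DASPEI in tank water, rinse, anaesthetise and image the left flank through FITC. Let it recover, stain with pH-adjusted calcein, rinse well and image the plates, then euthanise it for genotyping. Use the spare siblings on the first morning to set exposures, lengthening the calcein rinse if background obscures the plate edges.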